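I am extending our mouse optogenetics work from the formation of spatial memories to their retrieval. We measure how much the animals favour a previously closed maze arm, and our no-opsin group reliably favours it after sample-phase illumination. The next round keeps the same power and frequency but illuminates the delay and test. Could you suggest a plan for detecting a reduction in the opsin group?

These scores come from a short spell of voluntary exploration, with no reward to keep a mouse engaged. Previously, your light ended before that spell began. Now it may compete for attention, and controls themselves can sink to chance, leaving no reduction to find. Treat that as the default risk, although the evidence is modest and the cause unconfirmed. Set aside your earlier baseline and assume 50–55%. Shield the implant, then try the exact new schedule in no-opsin mice. Commit only if they clearly favour the novel arm, and calculate power from their performance.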